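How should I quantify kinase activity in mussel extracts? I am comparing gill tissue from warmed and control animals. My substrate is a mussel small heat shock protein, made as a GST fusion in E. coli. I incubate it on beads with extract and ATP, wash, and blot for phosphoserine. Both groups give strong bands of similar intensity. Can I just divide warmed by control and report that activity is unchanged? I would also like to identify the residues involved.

You first need to know how strong that band is before the fusion meets any extract. A eukaryotic protein needs no kinase domain to pick up phosphate in E. coli, whose own kinases can act on serine, threonine and tyrosine. If both lanes contain a large starting signal, their ratio will sit near one even when the extracts add quite different amounts.

So take untreated fusion from the very batch you assayed, blot it, and get mass spectra searched for all three modifications. Analyse multiple bands individually, since running faster does not mean being unmodified. Finding phosphopeptides, or losing signal with phosphatase, tells you the phosphate is real. There is too little evidence to say how likely this is, and if you find nothing, standard controls are enough.

If there is a signal, proceed like this:

1. Keep to that batch throughout. Purification conditions, including phosphatase inhibitors, may change the starting level.

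2. Do not count on erasing it. Lambda phosphatase can leave some behind and alkaline phosphatases can fail altogether, so a stubborn band is not proof of a bad antibody. Reblot after any treatment, and wash out or inhibit the phosphatase before the assay.

3. Ideally, switch to gamma-labelled radioactive ATP, which reveals only what was added during incubation. Include tubes without substrate, without extract and with inactivated extract, plus GST alone.

4. If you stay with blots, divide each unsaturated phosphoserine signal by the fusion protein in that lane. Subtract the no-extract value, and only then compare warmed with control. Trust gains that are repeatable and need ATP and active extract. Desalt the extracts so that omitting ATP is meaningful.

5. For residues, submit incubated and untreated fusion together. Count only sites that emerge or grow, and test whether substituting them cuts new labelling. Unobserved stretches remain open questions, and sites already present need not be used in mussels, however well they match predicted motifs.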